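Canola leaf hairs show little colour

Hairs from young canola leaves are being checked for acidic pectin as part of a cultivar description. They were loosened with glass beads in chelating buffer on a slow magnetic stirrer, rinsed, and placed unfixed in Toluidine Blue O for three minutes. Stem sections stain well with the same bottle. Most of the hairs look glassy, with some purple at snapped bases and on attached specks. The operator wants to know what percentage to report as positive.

The usual approach is to borrow the staining time for sections and call anything colourless negative, but this assumes that dye enters a whole hair as readily as a cut wall. In Arabidopsis, gently stirred trichomes need about an hour to develop the colour that vortexed ones reach in five minutes, probably because they are less damaged. The explanation is unproven and the timing may differ in canola, so establish the time for your own material before reporting a percentage.

1. Prepare hairs from a reference cultivar and a few contrasting ones, using one stirring speed and duration throughout. Vortex a separate portion as a dye control.
2. For each sample, put 20 µL of rinsed hairs and 20 µL of 0.02% (w/v) aqueous stain into a sealed tube. The working concentration is 0.01%.
3. Hold the tubes at room temperature away from light. Plan on roughly an hour, but inspect samples after 5, 30, 60 and 120 minutes.
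4. View aqueous mounts by brightfield. Record each entire hair as pink-purple, blue-green, mixed or faint/unstained, and ignore the specks, which are probably leaf fragments.
5. Calculate the percentage in each category as 100 times its count divided by the total number of hairs inspected.
6. Select a time by which the stained percentage is steady in every cultivar tested, and use it for all samples. Continue beyond two hours if the percentage is still climbing or many hairs remain pale.

Colour that develops with waiting shows that the early negatives were due to slow uptake. If hairs stay clear, try Ruthenium Red as a separate test for pectin before concluding that it is absent or that the chelator removed it.

Do not rescue the three-minute slides by scoring snapped bases or omitting glassy hairs, because the result could then depend on breakage. Cleaning the preparation on a sucrose gradient will not solve slow uptake either.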